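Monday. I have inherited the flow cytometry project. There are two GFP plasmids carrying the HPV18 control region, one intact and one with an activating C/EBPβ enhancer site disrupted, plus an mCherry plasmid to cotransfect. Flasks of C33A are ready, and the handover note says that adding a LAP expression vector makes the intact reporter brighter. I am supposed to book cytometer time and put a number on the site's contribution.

I should run both plasmids in HeLa beside C33A before booking the main series. Whether I count fluorescent cells or read a lysate, a site can only contribute if the cell has the machinery to use it.

In C33A I expect a ratio near 1, although the same mutation may leave only a quarter of the activity in HeLa or keratinocytes. C33A is short of BRM and BRG1, the SWI/SNF ATPases that assist C/EBPβ. That is a plausible cause, but I would have to restore one to test it. Labs also disagree about the pattern, which is another reason to look in our own stocks.

The brightening with LAP is tempting reassurance. However, an excess of the factor could act indirectly, so it does not tell me that this site is working. A functioning repressive site would not tell me that either.

First I will blot for BRM, BRG1 and the balance of activating LAP to inhibitory LIP. Then comes the pilot, with primary keratinocytes if I can get them, and an established activating-site mutant as the positive control in each cell type.

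I will spread the GFP plasmid over 25 to 200 ng per well of a 96-well plate and keep mCherry constant. For each construct I will plot GFP/mCherry against dose and take the area, then express mutant relative to intact within that cell type.

The booking follows from the scatter. With s as the standard deviation of the pilot log2 ratios and d as my target log2 change, I need around 8(s/d)² + 2 independent runs per cell type for 80% power at two-sided 5%. For C33A I will fix an equivalence margin now and see whether the 90% interval stays within it.

If C33A is flat, I will verify loss of binding in vitro. With that and a drop in HeLa, I can report a contribution that depends on the host.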